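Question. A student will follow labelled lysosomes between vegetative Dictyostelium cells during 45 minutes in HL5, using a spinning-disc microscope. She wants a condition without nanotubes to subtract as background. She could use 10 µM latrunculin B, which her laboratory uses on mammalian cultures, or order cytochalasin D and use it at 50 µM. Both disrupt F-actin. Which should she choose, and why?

Model answer. The options look equivalent because they are described by their molecular target, although the control is required to remove a whole structure. Inhibitors of one target can leave cells in different states, and a structure may survive on other supports. If it does, the supposed background contains the signal.

Which drug succeeds here must be known from observation. Latrunculin B often suppresses mammalian tubes, but at 10 µM it increases Dictyostelium tubes some 25-fold, possibly through microtubule support. Any lysosomes crossing them would be subtracted as background, making the estimate too small or even negative.

She should order cytochalasin D. At 50 µM it leaves no detectable tubes, alone or combined with latrunculin B, while even the other latrunculin, A, permits them at 5 µM. Her existing stock is still useful for validation, because untreated tubes are too scarce for their absence to mean much. She should image vehicle, each drug and the combination live, with equal DMSO, covering about 1,000 cells each. Many tubes with latrunculin alone will establish detection, and essentially none with the combination will establish suppression. She can then subtract the cytochalasin-only value from vehicle and report cytochalasin-sensitive transfer.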